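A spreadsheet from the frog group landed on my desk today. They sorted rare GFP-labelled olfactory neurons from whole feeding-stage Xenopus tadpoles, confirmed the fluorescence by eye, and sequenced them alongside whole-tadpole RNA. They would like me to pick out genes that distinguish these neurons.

Whole feeding tadpoles means pancreas went into the tube. Its cells might glow enough to survive gating and inspection, and their abundant, exclusive enzyme transcripts could outrank stress genes and real markers, whose weaker signals are flattened by background. So I can't just copy the first rows. I haven't seen this established in frogs, but I can check by assigning each leader an organ. I'll set aside any digestive block, search as far down as the known olfactory markers sit, and confirm candidates by in situ hybridization in intact tadpoles.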